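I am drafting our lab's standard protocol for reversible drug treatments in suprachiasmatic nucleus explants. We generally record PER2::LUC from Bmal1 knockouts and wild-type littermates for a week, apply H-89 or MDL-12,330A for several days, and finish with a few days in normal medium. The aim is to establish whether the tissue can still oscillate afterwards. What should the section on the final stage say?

Write in a second washout, with its own week or more of recording. Knockout explants exposed to these inhibitors for days seldom resume after the first, so your draft would record many false failures. Littermate recovery and a drug's reversibility cannot tell you that the knockout network will restart.

The section could read as follows.

1. Place the insert in a clean dish with 1.2 mL of warmed, drug-free medium containing 0.1 mM luciferin, and seal it.
2. Monitor at 36 °C for three to seven days, allowing several of the explant's slowest baseline cycles.
3. Repeat the transfer and monitor for seven days or longer. Do not replace this with same-day rinsing.
4. Match these changes in littermate and vehicle controls, and include knockouts moved into fresh drug as a handling control.
5. Define recovery as successive peaks in the detrended signal, judged against pretreatment intervals.
6. Postpone viability tests and conclusions until then.

Mark the timings as provisional, since the supporting evidence is sparse, and log recovery after each transfer to refine them.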